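An arch of tissue near the top of a fruit fly's brain is markedly thicker in males. Measure the standard anatomical compartments, though, and you can miss it, because their boundaries lump enlarged tissue with tissue that is not. Any total can bury a change in one ingredient.

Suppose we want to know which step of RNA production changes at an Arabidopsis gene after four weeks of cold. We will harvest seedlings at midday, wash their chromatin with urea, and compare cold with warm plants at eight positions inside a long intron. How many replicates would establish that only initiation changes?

Each position also reports a total, and replication cannot recover trends that cancel within it. Growing transcripts are richest in the intron's 5' end, so faster splicing should depress the cold/warm ratio most at the 3' end. But excised introns, called lariats, may survive the wash. If slowly degraded from the 5' end, they supply the opposite gradient, and faster splicing could give a uniform drop resembling reduced initiation. Retention is inferred from just one plant gene, and cancellation is unlikely in typical long mammalian introns.

Before adding replicates, tile total RNA from the same harvests. Inspect the warm profile first, calibrated across amplicons. If it climbs toward the 3' end, a rising total RNA ratio suggests faster splicing. If it declines, degradation outpaces elongation, and that ratio suggests slower splicing. Then fit both ratio profiles together, including a lariat term and the fraction retained on chromatin.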